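In a long-lived *C. elegans eat-2* strain, the "neuron-specific" RNA interference (RNAi) transgene *rab-3p::sid-1* also makes the intestine respond to RNAi. The method restores the RNA channel SID-1 to an RNAi-defective *sid-1* mutant, supposedly in one tissue. Crediting a lifespan change to neurons alone can therefore name the wrong tissue. The change could be wholly neuronal, but intestinal knockdown of autophagy genes is enough to shorten *eat-2* lifespan by roughly 10–20%.

The likely explanation is that the transgene is expressed in the gut. In wild-type worms, a fluorescent *rab-3* reporter is visible there from about day 5 of adulthood through at least day 10. When the RNAi leak begins is unknown. Neither scoring young animals nor switching promoters is an established remedy.

To check your strain, feed it RNAi against the intestinal gene *elt-2* from hatching, with empty vector as a control. Treat its unrescued parent and an RNAi-competent strain the same way, and compare growth.

1. If the competent strain does not respond, fix the RNAi and repeat.
2. If your strain responds and the parent does not, treat knockdown as reaching the gut even in young animals. Use another strain or drop the neuron-only claim.
3. If the parent also responds, the background is too leaky and needs replacing.
4. If only the competent strain responds, weak or late leakage remains possible. First try measuring silencing of a fluorescent gut reporter at the ages you will assay, against the parent and with age-matched autofluorescence controls. Extra silencing means leakage. The *eat-2; sid-1* parent itself silences gut green fluorescent protein, so equal silencing supports specificity only if enough signal remains to show a further drop.

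Also confirm that your target RNAi leaves the parent's lifespan unchanged, as autophagy RNAi does. Then run it on an intestinal RNAi strain. A similar effect there means the gut could explain your result. No effect despite verified knockdown argues against the gut alone.

An intestinal *gly-19p::sid-1* strain also responds to RNAi against hypodermal (skin) genes, so add *bli-3* for hypodermis and *unc-112* for muscle to your check. Intestinal *nhx-2p::rde-1*, which rescues a different RNAi mutant, passes this panel, though its specificity in old age isn't established. For other backgrounds and other tissue-specific transgenes, including *rab-3*-driven ones, test for activity outside the intended tissue before relying on them.

A *rab-3* reporter is fine for imaging anatomically identified neurons, and the RNAi strain can show that a gene matters without naming a tissue. Otherwise, until you have excluded the gut, report that the gene is needed in neurons, intestine or both.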